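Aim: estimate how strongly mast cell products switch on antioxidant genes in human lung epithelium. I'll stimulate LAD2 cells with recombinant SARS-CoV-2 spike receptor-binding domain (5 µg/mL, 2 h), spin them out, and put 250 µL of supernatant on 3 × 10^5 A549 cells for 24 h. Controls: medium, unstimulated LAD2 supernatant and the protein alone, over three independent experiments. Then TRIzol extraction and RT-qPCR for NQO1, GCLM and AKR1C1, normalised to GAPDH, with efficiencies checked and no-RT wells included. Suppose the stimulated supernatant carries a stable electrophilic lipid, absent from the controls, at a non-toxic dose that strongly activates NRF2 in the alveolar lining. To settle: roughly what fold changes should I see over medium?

Your fold change depends on how much NRF2 activity is left to induce. In normal epithelium, KEAP1 keeps the half-life of NRF2 at roughly 15–20 minutes, and electrophiles raise its level severalfold by interrupting that turnover. A549 cells carry a loss-of-function KEAP1 mutation, G333C, so NRF2 is already stabilised. NQO1, GCLM and AKR1C1 are all highly expressed before you add anything.

As a rough illustration, a cell starting at 10% of maximal output can rise tenfold, whereas one starting at 70–90% can rise only 1.1–1.4-fold. Your controls would all share that high baseline and look fine.

The cells' abundant glutathione could also consume the lipid. At roughly 5–10 fmol per cell, you have 1.5–3 nmol, against 0.25 nmol of lipid per micromolar in your supernatant. That could weaken the response further, but more lipid would not restore the missing headroom.

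Expect roughly 1–1.5-fold for all three genes, occasionally approaching twofold, even with a strong activator present. This would badly underestimate the alveolar response. Use primary alveolar cells or a KEAP1-functional line such as BEAS-2B, include sulforaphane as a positive control, and sample at about 6 hours as well as 24.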